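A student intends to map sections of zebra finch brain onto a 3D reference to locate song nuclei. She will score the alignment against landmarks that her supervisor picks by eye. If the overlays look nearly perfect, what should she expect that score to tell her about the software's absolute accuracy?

Question 1. What will the score contain?

It will combine software and supervisor errors. In simulated mouse hindbrain, an expert's error can be several times the software's. In finches, that is a risk to check.

Question 2. Would picking the points twice separate them?

No. Repetition leaves consistent bias hidden.

Question 3. What should she do?

She should distort reference slices by known transforms, have them marked blind, register them, and score both supervisor and software against the truth. She should report both errors beside the combined score, treating the software's as probably optimistic.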